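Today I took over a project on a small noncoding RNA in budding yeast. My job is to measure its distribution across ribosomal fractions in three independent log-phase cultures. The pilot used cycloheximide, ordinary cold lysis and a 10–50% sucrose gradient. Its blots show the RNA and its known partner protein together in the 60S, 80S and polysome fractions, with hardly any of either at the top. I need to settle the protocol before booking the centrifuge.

I should run the replicates on native gradients, exactly as in the pilot. Some small RNAs fall off ribosomes during lysis and centrifugation, and holding them in place can take around 2% formaldehyde, followed by sonication to open the cells. I would consider that if this RNA sat in the light fractions, separated from its partner. Here both reach the ribosomal fractions without help, so the complex evidently survives the procedure. Cross-linking would broaden my peaks, make lysis harder and possibly trap bystanders, with no loss to repair.

I will harvest all three cultures at the same density, keep cycloheximide and magnesium in the buffers, and load equal absorbance units. After collecting fractions, I will add the same amount of spike-in RNA to each to correct for extraction losses, then blot for the target and its partner. The rRNAs will identify the peaks.

For each culture, I will express the corrected signal in every fraction as a share of the gradient total. The figure will show the mean distribution and its spread, described as comigration.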